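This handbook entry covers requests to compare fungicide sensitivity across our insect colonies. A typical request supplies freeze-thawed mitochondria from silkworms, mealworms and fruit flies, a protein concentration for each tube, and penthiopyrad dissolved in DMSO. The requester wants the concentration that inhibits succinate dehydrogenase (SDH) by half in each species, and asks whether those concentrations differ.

Use succinate:cytochrome c reductase without added quinone. The decylubiquinone in the common dichlorophenolindophenol assay competes with penthiopyrad, reducing its apparent potency by a factor that may vary among species.

1. Prepare 25 mM phosphate, pH 7.6, with 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Leave out quinone, because the membranes carry their own, and antimycin, because the signal requires complex III.

2. Bring all samples to similar uninhibited SDH activity. Activity influences IC50, and protein content is an unreliable guide to it.

3. Incubate with succinate before incubating with fungicide. Cover nanomolar to several hundred micromolar within solubility limits, since sensitivities can differ more than a hundredfold. Hold DMSO constant because it also slows respiration.

4. Start with 40 µM oxidized cytochrome c and record the increase at 550 nm. Deduct the rate with 10 mM malonate to remove reduction unrelated to SDH.

5. Fit v/v0 = 1/(1 + ([I]/IC50)^h), taking v0 from the vehicle control and letting the slope h vary.

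6. Repeat every curve with 20 mM glycerol-3-phosphate in place of succinate. This tests the same endogenous quinone and complex III while avoiding SDH. A far larger IC50, usually by over tenfold, identifies SDH as the target.

7. If that control is inhibited, locate the block by testing glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. Added quinol makes the latter IC50 only a guide. When the glycerol-3-phosphate or quinol route gives an IC50 near the succinate value, state that both complexes may be involved.

8. Add 80 µM decylubiquinone to a partly inhibited reaction and its vehicle control. Competition should lower percent inhibition, although the size of this effect for SDH is not well established.

Report the IC50s as properties of the coupled pathway under these conditions. They give neither binding constants nor whole-insect toxicity. Choose a defined quinone titration for Ki, for purified enzyme, or when complex III is faulty or is the more sensitive target.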